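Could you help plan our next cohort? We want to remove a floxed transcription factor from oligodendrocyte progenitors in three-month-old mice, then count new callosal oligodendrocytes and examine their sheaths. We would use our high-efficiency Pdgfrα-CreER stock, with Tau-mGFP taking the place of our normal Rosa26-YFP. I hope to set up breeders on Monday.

The reporter swap is what matters. With Tau-mGFP, your driver labels too much tissue to pick out individual cells. This is known from one colony, and nobody knows why.

Import the distinct, less efficient Pdgfrα-CreERT2 line for tracing. Make the first mating a pilot, looking for separable GFP-positive lineage cells and nearly unlabeled vehicle controls. Since only some progenitors will lose your factor, a defect could be missed. Keep your present stock, without Tau-mGFP, for a parallel EdU cohort, and confirm production by counting cells double-positive for EdU and CC1.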